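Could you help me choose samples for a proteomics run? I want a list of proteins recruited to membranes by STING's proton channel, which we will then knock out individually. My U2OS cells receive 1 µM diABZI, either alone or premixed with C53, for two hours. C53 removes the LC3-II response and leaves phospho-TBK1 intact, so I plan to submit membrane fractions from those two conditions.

Remake the samples first. Premixed C53 can stall STING in pre-Golgi puncta that still activate TBK1, so your list could include proteins that merely need STING trafficking. Give diABZI alone, then add C53 when STING's overlap with GM130 peaks, before LC3 puncta appear. Expect about 60 minutes, but time it yourself. Harvest at two hours, and submit only after parallel confocal images show STING reaching and leaving the Golgi. Not every lab sees the stalling, so image your premixed condition too. Treat the hits as candidates, since C53 may have other effects.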